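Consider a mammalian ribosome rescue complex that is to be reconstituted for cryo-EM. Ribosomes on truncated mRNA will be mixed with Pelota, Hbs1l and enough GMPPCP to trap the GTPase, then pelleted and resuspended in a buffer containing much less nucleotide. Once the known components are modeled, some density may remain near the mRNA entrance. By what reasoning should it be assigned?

A map averages whatever the particles carry when frozen. Those particles have passed through every solution in the preparation, so the final buffer is an incomplete record of their exposure. The first step follows: list each reagent at its highest concentration.

This changes the candidates. At 1 μM, GMPPCP would be expected only in its GTPase. Yet rabbit ribosomes assembled with the human factors at about 0.5 mM, then resuspended at 1 μM, can show density like it between h18, h34 and uS3. The observation is anecdotal and its cause unsettled.

Next, a homolog shows only what can occupy a site in another complex. It persuades when density has a fold or continues a chain. A compact island left after building Pelota's β3′-β4′ loop offers neither, so try the added nucleotide before a flexible domain.

Finally, similar molecules give similar shapes, so a fit is provisional. Density due to the reagent should weaken without it, given a vacant channel, equal resolution and identical factors.

Hence, report a good fit as a probable reconstitution artifact, with its assembly concentration and no mechanism, and reopen the assignment if the density persists without the reagent.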